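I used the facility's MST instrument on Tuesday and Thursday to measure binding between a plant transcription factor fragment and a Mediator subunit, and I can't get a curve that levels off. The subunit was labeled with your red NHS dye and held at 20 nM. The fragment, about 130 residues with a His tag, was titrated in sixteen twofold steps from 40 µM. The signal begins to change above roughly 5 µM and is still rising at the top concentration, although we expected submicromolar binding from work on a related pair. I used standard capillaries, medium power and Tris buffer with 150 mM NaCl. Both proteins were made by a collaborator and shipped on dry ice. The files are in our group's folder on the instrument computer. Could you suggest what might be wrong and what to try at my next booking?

My best bet is that one protein is only partly active or has aggregated, so the change above 5 µM may be nonspecific. A buffer mismatch could also produce it, and your pair may simply bind more weakly. I haven't seen the files, so check them for bumpy traces, which suggest aggregation, and shouldered capillary scans, which suggest sticking. Initial fluorescence should stay within about 10% across the series.

Before your booking, spin both proteins at about 20,000 g for ten minutes, remeasure their concentrations and run a gel, since transcription factor fragments are easily clipped. Exchange the fragment into the assay buffer to remove glycerol and imidazole. Add 0.05% Tween 20, plus 0.5 mM TCEP if there are free cysteines, and use premium capillaries.

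At the instrument, first compare labeled subunit alone, with 40 µM fragment, and with the equivalent amount of its storage buffer. Also test the fragment against an unrelated labeled protein. A shift in either control points to an artifact.

If those are clean, labeling may have blocked a lysine at the binding site, so label the fragment and titrate the subunit instead. Label in HEPES or phosphate, because Tris competes for the dye. If both orientations look weak, titrate to 200 µM if solubility allows, or confirm by ITC.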